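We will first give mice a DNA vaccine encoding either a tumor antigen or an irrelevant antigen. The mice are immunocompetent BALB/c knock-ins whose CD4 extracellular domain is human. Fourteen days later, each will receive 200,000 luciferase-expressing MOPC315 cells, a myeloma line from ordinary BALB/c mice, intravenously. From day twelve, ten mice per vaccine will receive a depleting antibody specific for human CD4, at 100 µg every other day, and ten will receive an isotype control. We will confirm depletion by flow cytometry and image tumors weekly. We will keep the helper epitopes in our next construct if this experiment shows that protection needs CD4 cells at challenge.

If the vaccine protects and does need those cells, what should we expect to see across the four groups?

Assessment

The weekly images will record light from luciferase, which stands in for living myeloma cells. Could depletion change that light without changing tumor burden? I see no reason why losing CD4 cells would appreciably alter luciferin delivery or tissue absorption, so large, sustained differences should reflect growth.

Could the antibody attack the tumor itself, then? MOPC315 cells can display CD4 despite being plasma cells, and killing them would make depleted mice look protected even if the vaccine had stopped working. But this line comes from ordinary BALB/c mice, so any CD4 it carries is murine. An antibody specific for human CD4 will bind the host's cells and spare the tumor, which removes that worry.

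Does the timing separate priming from protection at challenge? Twelve days allows initial priming, and dosing starts two days before the tumor arrives. Repeated injections should keep CD4 cells down, and flow cytometry will check that. Antibodies and CD8 cells already induced will remain, but if protection needs CD4 cells at challenge, those will not suffice.

What about effects unrelated to the vaccine? Depletion also removes regulatory T cells, which could slow growth, while weakening responses to luciferase or mouse CD4, both potentially foreign to these hosts, which could speed it. Either might shift the baseline. However, the two irrelevant vaccine groups measure that shift, so each tumor vaccine group has a properly matched comparator.

I therefore expect, with fair confidence, one protected group and three with progressive disease. Mice given the tumor vaccine and isotype control should show low, delayed or absent signal. Mice given the tumor vaccine and depleting antibody should show rising signal, approaching that of depleted mice given the irrelevant vaccine, or falling somewhat short if the dependence is partial. Both irrelevant vaccine groups should develop tumors at broadly similar rates. The experiment can go ahead as planned, and that pattern would support keeping the helper epitopes.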